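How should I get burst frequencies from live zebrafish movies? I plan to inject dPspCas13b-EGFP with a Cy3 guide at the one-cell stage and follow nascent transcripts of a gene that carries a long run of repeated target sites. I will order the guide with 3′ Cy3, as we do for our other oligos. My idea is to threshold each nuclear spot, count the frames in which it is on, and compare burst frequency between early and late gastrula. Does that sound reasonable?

Change the order before you work on thresholds. The 3′ end of this guide is its direct repeat, and Cy3 there abolishes dPspCas13b labeling in zebrafish embryos. You could score an active gene as silent in every frame, even with a good spacer.

Ask for a synthetic guide with Cy3 on the 5′ spacer end and a native repeat. You can add 2′-O-methyl 3′-phosphorothioate at that same end. Either version gives better signal-to-noise than an unmodified transcribed guide, which helps you detect weak bursts. Inject about 1 nL of 5.6 µM protein with 8.4 µM guide.

Screen several spacers, since their efficiency varies, and confirm the transcription sites by single-molecule FISH. Take your traces from EGFP. Cy3 guides also make nonspecific cytoplasmic spots, so red puncta alone do not identify your transcript.

Once labeling works, set a threshold against local nuclear background and divide the number of off-to-on transitions by the observation time. Counting on frames gives you the active fraction instead. For now, switch every guide on the order to 5′ Cy3.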